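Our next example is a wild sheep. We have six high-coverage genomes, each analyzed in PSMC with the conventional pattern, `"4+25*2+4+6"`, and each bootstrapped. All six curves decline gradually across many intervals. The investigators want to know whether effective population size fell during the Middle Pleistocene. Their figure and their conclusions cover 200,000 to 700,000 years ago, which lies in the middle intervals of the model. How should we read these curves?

First ask which part of the curve carries the claim. When it is the young end, we have to worry about false peaks confined to one interval. Dividing the first interval can either remove or introduce these, depending on the genome. In that setting we would compare the unsplit pattern with both split versions and choose the least spiky for each animal.

Now look at the dates. This window starts at 200,000 years, well beyond the intervals we would be dividing, and the decline extends over many steps. Nothing in the argument rests on the youngest estimates. The conventional runs are suitable, and we can go straight on to reading them.

We check that the decline is large relative to the bootstrap spread and, if so, report a fall in inferred effective size, remembering that population structure also shapes these curves. We state the generation time and per-generation mutation rate, because dates scale with the first divided by the second. A rate twice too high would halve every date on this slide.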